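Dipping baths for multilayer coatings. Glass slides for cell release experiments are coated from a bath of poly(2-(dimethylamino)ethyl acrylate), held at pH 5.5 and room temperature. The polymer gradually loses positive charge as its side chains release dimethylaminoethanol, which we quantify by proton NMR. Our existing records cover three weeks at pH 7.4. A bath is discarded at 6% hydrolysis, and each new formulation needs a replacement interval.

1. Measure the rates in the bath formulation itself. Do not scale the pH 7.4 records tenfold per pH unit. Even at pH 5, expect only about a sevenfold slowdown initially and twentyfold later, where scaling predicts 250-fold.
2. Record the released fraction x immediately, several times on the first day, and daily for at least a week. Hydrolysis starts fast and then slows, so sparse sampling hides the loss that matters most.
3. Check pH at every reading, because the polymer can overpower dilute buffer. Citrate–phosphate is a reasonable choice.
4. Calculate the budget, B = −ln(0.94) + ln(1 − x0), where x0 is the starting fraction. Material already hydrolysed counts against the allowance.
5. Plot −ln(1 − x) against time. Fit an early slope k1, a later slope k2 and their breakpoint t1, usually near one day. Take upper confidence bounds on the slopes so that uncertainty shortens the interval.
6. Replace the bath at B/k1 if B ≤ k1·t1, or otherwise at t1 + (B − k1·t1)/k2. Expect days.
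7. Age a separate batch to that date to confirm it. Remeasure if the temperature changes, since the rates will change too.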